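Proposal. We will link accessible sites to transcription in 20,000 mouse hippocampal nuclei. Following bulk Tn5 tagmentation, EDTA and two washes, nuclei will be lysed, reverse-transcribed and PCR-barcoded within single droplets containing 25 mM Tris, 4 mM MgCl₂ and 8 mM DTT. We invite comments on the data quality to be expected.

Review. Lysis will expose the sample to anything still active around it, and such mixtures keep changing until analysed. Scraped intestinal lining, for example, can lose the transporter LAT4, probably because ruptured cells meet digestive proteases.

Here, liberated DNA probably meets Tn5 and free adapters that escaped washing. Expect more RNA than at 2 mM magnesium, but a lower fraction of accessibility reads in peaks, so real links to genes may be missed.

I recommend retaining 4 mM and adding two components before encapsulation: 1 µM unamplifiable duplex as a Tn5 decoy, and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter, both as final concentrations. A depth-matched pilot should show the peak fraction approaching that of a 2 mM control, with the RNA gain intact.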